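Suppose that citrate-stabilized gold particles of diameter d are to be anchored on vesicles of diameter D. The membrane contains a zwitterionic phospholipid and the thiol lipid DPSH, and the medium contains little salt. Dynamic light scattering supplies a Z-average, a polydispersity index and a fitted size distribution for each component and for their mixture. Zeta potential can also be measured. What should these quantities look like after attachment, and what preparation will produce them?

Begin with geometry. Gold on opposite sides of a vesicle extends its diameter toward D + 2d, so 12 nm particles should add a few tens of nanometres while leaving one population.

For separate populations, the Z-average is approximately

1/Z = f/d + (1 − f)/D,

where f is the gold's share of scattered intensity. Since d < D, free gold pulls Z below D and broadens the distribution. The fitted vesicle peak may nevertheless drift upward, so it cannot establish binding.

Charge decides which case occurs. Au–S bonding needs contact, but citrate and DPSH's phosphate are both negative. At long range, interaction energy scales roughly as

U ∝ ψ(gold) × ψ(vesicle) × exp(−h/λ),

where ψ is surface potential, h is separation and λ is screening length. Like signs give repulsion, and low salt lengthens its reach. Adding salt destabilizes the gold, so reverse the vesicle's sign instead.

Use DOPC, DOTAP and DPSH at 65:25:10 by mass, or acidify only the vesicles. Confirm positive zeta potential, stir with gold for two hours, and dialyze away any acid. Then look for increased Z, one peak and polydispersity no higher than about 0.2.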